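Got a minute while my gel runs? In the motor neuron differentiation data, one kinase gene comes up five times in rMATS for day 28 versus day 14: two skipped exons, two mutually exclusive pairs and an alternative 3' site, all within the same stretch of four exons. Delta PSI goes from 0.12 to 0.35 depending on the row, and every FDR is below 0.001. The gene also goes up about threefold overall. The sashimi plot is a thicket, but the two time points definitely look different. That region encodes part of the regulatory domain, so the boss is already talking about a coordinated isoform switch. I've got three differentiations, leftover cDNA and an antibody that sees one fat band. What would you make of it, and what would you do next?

My bet is one real, complex splicing change reported five times. rMATS breaks a region into two-way comparisons that share junction reads, so those rows aren't independent evidence of coordination, and their delta PSIs differ because the denominators do. The mutually exclusive calls may just reflect one exon changing beside another. And because rMATS builds events from the annotation, a row can be highly significant even when one of its two forms is absent from your cells, probably by borrowing reads from a real isoform.

I'd run RT-PCR across the whole stretch next, since that shows which exons travel together.

- Put primers in constitutive exons on either side and run both days from all three differentiations. Start at 25 to 30 cycles, diluting the day 28 cDNA about threefold to even out the template.
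- Resolve the products on a Bioanalyzer or polyacrylamide gel, since the alternative 3' site may add only a few bases. Compare each product's molar share within a sample.
- Sequence the bands, as some may be heteroduplexes. If there are too many, or the exons are similar in size, nanopore sequencing of the amplicon is a cheap way to count the combinations.

Meanwhile, pool both days and check that every junction in both forms of each row has split reads, including those on each side of an included exon. Set aside rows that fail. Then redraw the sashimi plot without junctions below about 5% of local reads, and check that day 14 has decent counts. The threefold rise doesn't itself change PSI, but lower coverage makes it noisier. MAJIQ or LeafCutter will analyse the competing junctions together if you want a cleaner summary.

If one product gains share in all three differentiations, you have an isoform shift, and if several exons change together in that product, the boss has a case. Check its reading frame, and whether the old form actually falls, because a drop from 60% to 30% of a tripled total is still an increase. Also compare neuronal and progenitor markers, as the shift could reflect a changing cell mix.

The fat band tells you little yet, since a 90-base exon adds only about 3 kDa. Once you know the predicted sizes, try less lysate, phosphatase treatment and a longer gel run, with targeted mass spectrometry as the fallback.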